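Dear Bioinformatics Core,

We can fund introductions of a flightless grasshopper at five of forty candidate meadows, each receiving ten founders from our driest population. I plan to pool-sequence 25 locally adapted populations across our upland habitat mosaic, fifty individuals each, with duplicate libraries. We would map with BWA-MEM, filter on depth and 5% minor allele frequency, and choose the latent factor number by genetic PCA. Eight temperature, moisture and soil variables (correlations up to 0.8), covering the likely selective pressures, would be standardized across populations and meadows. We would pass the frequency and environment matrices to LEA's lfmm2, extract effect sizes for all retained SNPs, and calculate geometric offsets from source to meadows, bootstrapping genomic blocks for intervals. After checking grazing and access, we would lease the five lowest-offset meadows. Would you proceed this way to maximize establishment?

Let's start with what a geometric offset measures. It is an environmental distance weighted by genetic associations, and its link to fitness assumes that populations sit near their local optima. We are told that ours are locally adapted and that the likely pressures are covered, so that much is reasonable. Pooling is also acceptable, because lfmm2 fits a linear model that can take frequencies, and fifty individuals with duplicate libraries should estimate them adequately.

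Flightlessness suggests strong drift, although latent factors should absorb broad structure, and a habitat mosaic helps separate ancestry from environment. But can 25 populations separate eight effects when predictors correlate at up to 0.8? Passing the whole environment matrix to lfmm2 fits them jointly, so each SNP's response is divided noisily among similar variables. The offset squares those errors, which could inflate some meadows far more than others. Genomic bootstrapping would miss this, since every block shares the same environments.

Fitting each variable alone steadies the coefficients but counts shared effects repeatedly, and reasoning cannot tell us which is worse. It has been found experimentally that separate fits tend to rank sites better in a mosaic like ours, provided the real drivers are included. That advantage is not yet validated in the field.

The smallest check needs no new sequencing: we compare the top five from the joint and separate fits. If they match, the fitting choice does not affect our leases. If they differ, the joint ranking is the more suspect, and the disputed meadows are our least certain choices.

So let's sequence as planned, but run eight single-variable models and stack their effects as columns of B, with L SNP rows. We calculate dᵀBᵀBd/L for each standardized source-to-meadow difference d, retaining the off-diagonal terms, make that comparison, and lease the five eligible meadows with the lowest stacked offsets.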